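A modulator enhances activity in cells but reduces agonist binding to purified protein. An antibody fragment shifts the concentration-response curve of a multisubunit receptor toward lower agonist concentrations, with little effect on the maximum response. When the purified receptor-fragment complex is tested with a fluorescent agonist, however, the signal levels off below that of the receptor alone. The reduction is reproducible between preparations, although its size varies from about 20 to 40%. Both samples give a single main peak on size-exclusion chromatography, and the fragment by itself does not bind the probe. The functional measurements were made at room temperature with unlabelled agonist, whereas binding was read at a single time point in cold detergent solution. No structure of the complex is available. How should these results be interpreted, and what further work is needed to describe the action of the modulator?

The fragment is a positive modulator in cells, but the lower fluorescence plateau does not establish that fewer agonist molecules bind. Potency depends on gating as well as affinity, and the assays differ in ligand, temperature and receptor environment.

My first suspicion is incomplete equilibration, especially in the cold, because the fragment was bound before the probe. A potentiator favours the agonist-bound conformation, so it may close an empty pocket on a subunit it touches, even from a distant epitope. That site would fill slowly while the others fill normally, giving a low apparent plateau. To test this possibility, follow binding to a stable endpoint at both temperatures, adding probe before or after the fragment. A deficit seen only with fragment first, or slow convergence on the control signal, would support a kinetic explanation.

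Next, the fragment may dim the bound probe, which fluorescence lifetime measurements can help reveal. The variable deficit could also reflect inactive receptor or concentration errors, neither excluded by a single chromatographic peak. Split one receptor stock and add saturating fragment or buffer, since matching total absorbance would underload the complex.

The decisive test is to measure bound agonist per receptor at saturation, using radioligand binding or equilibrium dialysis with mass spectrometry. A deficit persisting at equilibrium with either order of addition, ideally in nanodiscs, would suggest occluded or allosterically weakened sites, which is compatible with potentiation if partial occupancy activates the receptor.

Finally, confirm that the fragment potentiates the fluorescent agonist in cells, test it alone, and fit concentration-response curves at several fragment concentrations to an allosteric model. A structure would locate the epitope but cannot replace these measurements, and a closed pocket need not contain agonist.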